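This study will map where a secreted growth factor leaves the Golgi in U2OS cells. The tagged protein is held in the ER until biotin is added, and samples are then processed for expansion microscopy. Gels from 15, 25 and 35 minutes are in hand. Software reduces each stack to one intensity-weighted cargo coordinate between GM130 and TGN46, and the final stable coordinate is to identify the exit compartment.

Sampling ends while the ER is probably still supplying cargo. A single coordinate could therefore average cis and trans-Golgi network (TGN) pools into an apparent trans position, regardless of expansion. We will add a chase of roughly 60 minutes, quantify immunogold per compartment by electron microscopy at 35 minutes, and assay medium for cleavage of a furin-site variant. TGN transit will be accepted if late overlap, TGN gold and processing coincide. Because reports from other laboratories conflict, we will test this explanation locally. An early plateau will not be scored as bypass.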